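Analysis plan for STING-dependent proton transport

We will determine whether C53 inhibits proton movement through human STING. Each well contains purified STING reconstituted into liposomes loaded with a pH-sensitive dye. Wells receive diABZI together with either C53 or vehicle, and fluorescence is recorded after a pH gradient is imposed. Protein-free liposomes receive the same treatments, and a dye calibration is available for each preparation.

Simultaneous dosing will be analyzed as designed. In cells, it can trap STING in pre-Golgi puncta that still activate TBK1, which calls for adding C53 after Golgi arrival. That effect varies between laboratories and would need an imaging check in any cellular follow-up. Liposomes have no trafficking step to interrupt.

We will convert fluorescence to pH, fit initial rates and subtract the matching protein-free rates. Fractional inhibition will equal one minus the ratio of the corrected C53 rate to the corrected vehicle rate. Slower flux will be interpreted as inhibition of STING-mediated proton transport.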